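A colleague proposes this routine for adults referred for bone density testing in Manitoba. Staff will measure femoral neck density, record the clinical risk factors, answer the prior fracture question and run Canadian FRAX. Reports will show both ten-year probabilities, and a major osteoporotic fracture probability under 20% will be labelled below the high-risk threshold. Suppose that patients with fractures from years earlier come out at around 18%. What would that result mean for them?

Sort these patients by fracture site and number, and adjust their scores before applying the threshold. For those with a clinical vertebral fracture or at least two fractures, 18% means about 23%. Canadian FRAX underestimates risk for these histories in Manitoba referrals even when density and prior fracture are entered. Its yes/no question is probably responsible, though falls and reasons for referral may contribute.

The routine should read as follows.

1. Confirm that the patient is at least 40 and has had no fracture in the past two years. Assess others separately.
2. Count clinically diagnosed, low-trauma fractures, leaving out the skull, cervical spine, hands, ankles and feet. Vertebral fractures found only on imaging need separate consideration, as they may require a larger factor.
3. Run Canadian FRAX with femoral neck density and prior fracture entered.
4. Multiply major osteoporotic probability by 1.3 after a clinical vertebral fracture or two or more fractures. If both apply, try 1.3 once and check calibration.
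5. Multiply hip probability by 1.7 after two or more fractures. A single vertebral fracture leaves hip probability unchanged.
6. Add nothing for a hip fracture itself. Flag hip and vertebral fractures on the report, since guidelines often make them high risk at any score.

Expect average adjusted predictions to fall within about 10% of observed risk, with less certainty for men and for the hip factor.

To audit the routine, calculate observed ten-year incidence with death as a competing risk and divide it by mean predicted probability. Do so separately for no fracture, hip fracture, vertebral fracture, another single fracture and multiple fractures. An excess limited to the vertebral and multiple groups supports these factors, whereas a similar excess throughout calls for general recalibration.

Approve the plan with these steps added, and classify the vertebral and multiple-fracture patients scoring 18% as high risk.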